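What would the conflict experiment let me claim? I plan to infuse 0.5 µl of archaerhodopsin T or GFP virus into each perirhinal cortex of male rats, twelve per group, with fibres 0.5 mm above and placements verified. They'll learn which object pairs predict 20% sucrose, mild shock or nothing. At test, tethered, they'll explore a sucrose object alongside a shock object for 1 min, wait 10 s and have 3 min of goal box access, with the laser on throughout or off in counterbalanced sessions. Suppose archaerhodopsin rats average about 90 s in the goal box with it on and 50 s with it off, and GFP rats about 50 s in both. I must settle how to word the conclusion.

My readout is just where a rat spends its time, which responds to attraction, fear, movement and recognition of the cues. I first wonder about the light, since about four minutes of illumination could warm tissue or distract the animal. But if archaerhodopsin contributed nothing, GFP rats with the same fibres, tether and light should shift too. Light would need to add about 40 s, and in those rats it adds about none. The matching laser-off times also argue against an effect of opsin expression alone, so I can set both aside.

Next I ask what else inhibition could do to produce 90 s. Perirhinal cortex processes objects, and the laser covers both exploration and choice, so poorer recognition of the shock object could resemble a greater willingness to approach. Well-learned objects and a 10 s delay make a gross memory failure less likely, but this test alone doesn't identify the process. That limits the mechanism I can name while leaving the behavioural effect intact. Normal responses to sucrose-only, shock-only and neutral pairs under illumination would let me call it specific to conflict.

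Assuming the group-by-laser interaction holds, I would write: "Optogenetic inhibition of perirhinal cortex increased goal box time from about 50 to 90 s in male rats presented with conflicting reward- and shock-associated objects, whereas illumination had no effect in GFP controls. This is consistent with perirhinal activity normally restraining approach under object-cued motivational conflict."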